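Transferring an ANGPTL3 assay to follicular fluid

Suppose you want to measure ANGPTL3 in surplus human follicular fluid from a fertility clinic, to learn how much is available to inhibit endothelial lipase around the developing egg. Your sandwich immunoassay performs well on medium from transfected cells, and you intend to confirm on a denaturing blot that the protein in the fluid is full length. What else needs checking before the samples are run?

**Possible fault.** Neither check separates inhibitory trimer from monomer. Culture medium contains mostly trimer, and denaturation makes the two look alike. In healthy human serum, full-length monomer is the largest pool and is probably inactive. Whether follicular fluid resembles serum needs testing.

**Set up a trimer assay.** Capture and detect with the same monoclonal, such as 1G12. A monomer carries the epitope only once, so it can barely produce a signal.

**Verify it.** Add wild-type trimer to one aliquot of fluid and monomeric L124A to another, then fractionate by size. For an untested clone, do this in serum too. Each spike should increase total ANGPTL3 in a different peak, with only wild type clearly increasing the same-antibody reading. Resolve any failure before proceeding.

**Compare.** Run unspiked fluid from every patient group through both assays with a shared trimer calibrator. A gap does not by itself identify monomer, since cleaved fragments may contribute.

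**Action.** Quantify the inhibitory ANGPTL3/8 complex separately. Retain your existing assay if the readings match, and report trimers separately if it reads much higher.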